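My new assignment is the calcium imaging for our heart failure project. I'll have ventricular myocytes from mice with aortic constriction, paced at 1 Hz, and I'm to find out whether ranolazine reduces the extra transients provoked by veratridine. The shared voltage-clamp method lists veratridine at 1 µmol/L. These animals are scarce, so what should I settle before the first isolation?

The veratridine dose comes first. Paced cells from healthy adult male mice fire unpaced transients within minutes at just 20 nmol/L, and higher doses appear to overload them with calcium for good. Copying 1 µmol/L could waste my cells.

That sensitivity isn't established in failing myocytes, so 20 nmol/L is my opening try. I'll compare it with vehicle and 1 µmol/L in a few separate cells from the same hearts, over the entire protocol, counting unpaced events and hypercontracted cells. I'll commit to whichever dose sustains events above vehicle without killing them.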